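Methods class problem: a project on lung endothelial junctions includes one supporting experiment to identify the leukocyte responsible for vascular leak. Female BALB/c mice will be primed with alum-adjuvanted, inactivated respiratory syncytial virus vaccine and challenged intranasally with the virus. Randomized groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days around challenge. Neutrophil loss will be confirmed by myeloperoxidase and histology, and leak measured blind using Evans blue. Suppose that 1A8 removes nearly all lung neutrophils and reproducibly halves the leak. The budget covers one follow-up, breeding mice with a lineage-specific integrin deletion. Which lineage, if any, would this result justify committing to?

The tempting choice is neutrophils, so I need to decide whether halving the leak with 1A8 shows that losing neutrophils was the cause. Randomization, blinding and reproducibility make me comfortable that the effect is real. The isotype covers nonspecific antibody effects, and incomplete depletion is excluded by the premise. I am also spared the familiar problem with anti-Gr-1, since 1A8 does not recognize Ly6C on monocytes.

But this is an unusual lung. Priming BALB/c mice with inactivated RSV in alum produces a strongly Th2-biased response to challenge, typically with abundant eosinophils, which could plausibly damage the endothelial barrier themselves. Ly6G is a good neutrophil marker at baseline, but I recall that a subset of mouse eosinophils expresses it under IL-5-rich, allergic conditions. Their expression is lower, so they may escape depletion, and I do not know whether three 50 µg doses would remove many. Neutrophil depletion could also reduce eosinophil recruitment indirectly.

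Would the planned checks tell me? Histology scored for neutrophils establishes that the intended cells disappeared, without establishing that others stayed. Myeloperoxidase has the same limitation, and common activity assays also pick up eosinophil peroxidase. The isotype cannot reveal depletion of a second cell that carries the antigen. I could therefore obtain exactly this result, breed a neutrophil-specific deletion, and find the leak unchanged because eosinophils had been responsible.

Neutrophils remain the leading candidate, but the risk of choosing the wrong lineage is too substantial for my only follow-up, especially when the existing tissue can address it. I would commit to neither lineage yet, and first count eosinophils blind in sections from both groups, using a Ly6G-independent marker such as major basic protein. If their numbers are preserved, I would breed the neutrophil deletion. If they fall too, this experiment has not identified the responsible leukocyte.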